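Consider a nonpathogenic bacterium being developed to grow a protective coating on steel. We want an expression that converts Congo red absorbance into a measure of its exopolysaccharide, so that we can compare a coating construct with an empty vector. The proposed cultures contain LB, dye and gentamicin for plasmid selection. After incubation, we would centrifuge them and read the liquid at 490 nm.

The detail that matters is gentamicin sharing the broth with Congo red. It precipitates the dye in LB, as seen informally in Pseudomonas aeruginosa assays without controlled testing, and we should assume it does so here.

Express all quantities as OD490. Let T be the total dye supplied, B the bound dye, P the precipitated dye and F the dissolved dye. Conservation gives:

T = B + P + F.

Centrifugation removes both B and P. The supernatant reading is R = F + C, where C is the background from an identically processed, dye-free wild-type culture. Substitution gives:

T − (R − C) = B + P.

We have one measured difference and two unknowns, so no rearrangement isolates binding. The antibiotic's contribution must be removed physically, by leaving it out. With the dye otherwise soluble, P drops out, bacteria-free dye medium supplies T, and:

Percentage bound = 100 × [T − (R − C)] / T.

Reserve gentamicin for maintaining the two strains, and apply this formula to coating cultures, vector controls and references all prepared without it.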